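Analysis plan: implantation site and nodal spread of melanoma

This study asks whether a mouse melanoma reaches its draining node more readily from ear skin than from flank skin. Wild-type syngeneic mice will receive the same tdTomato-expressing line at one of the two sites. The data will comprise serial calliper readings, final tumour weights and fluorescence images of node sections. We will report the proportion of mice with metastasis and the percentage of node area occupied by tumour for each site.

**Principal source of error.** Immunocompetent hosts deposit tumour-derived tdTomato on follicular dendritic cells (FDCs), including in nodes that no tumour cell has reached. FDCs form connected CD45-negative networks, so neither leukocyte exclusion nor a cluster requirement removes them. Including their signal could conceal a difference between sites.

**Collection.** Nodes will be taken at one primary tumour size that is humane and attainable at both sites, because a shared date would confound growth with spread. Tumour weight and days since implantation will be recorded.

**Sections and stains.** Fixed nodes will be cryosectioned throughout to capture small deposits, with no fewer than three separated levels analysed. Each level will be imaged for native tdTomato, DAPI, CD21/35 for FDCs and IgD for follicles. Adjacent sections will receive CD169 for sinus macrophages and LYVE-1 for lymphatics.

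**Classification.** The decisive rule is that net-like reporter signal coinciding with bright CD21/35 will not count as tumour. Punctate signal in macrophages will also be omitted. A blinded reader will confirm only intact, nucleated cells that have reporter-filled cytoplasm and lack the four markers. Candidates bordering follicles will require confocal z-stacks. Podoplanin will not be grounds for exclusion, since metastases may express it even when the injected line does not.

**Outcomes.** Each mouse will be classed as positive or negative by a cutoff registered before imaging. Percentage burden will equal 100 × summed confirmed tumour area / summed node area.

**Quality checks.** FDC-associated reporter area will be tabulated separately to show the inflation avoided. Positive nodes with exclusively follicular signal will be read again. Nodes draining a poorly metastatic labelled line will serve as the reference for transferred protein, which tumour-naive nodes cannot display.

**Limitations.** The approach derives from one mammary carcinoma model, with no established false-positive rate or optimal section spacing. The checks above will indicate how far it applies to melanoma.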